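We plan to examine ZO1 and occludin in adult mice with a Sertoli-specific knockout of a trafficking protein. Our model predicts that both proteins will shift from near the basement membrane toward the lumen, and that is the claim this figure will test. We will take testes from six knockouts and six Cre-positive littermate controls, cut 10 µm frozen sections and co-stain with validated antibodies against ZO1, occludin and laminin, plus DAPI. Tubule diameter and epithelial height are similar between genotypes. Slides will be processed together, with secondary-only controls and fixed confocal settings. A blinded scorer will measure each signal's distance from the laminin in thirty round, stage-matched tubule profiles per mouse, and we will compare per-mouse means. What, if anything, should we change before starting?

The claim is about where two proteins sit, and distance from laminin measures that directly. I need to consider whether a knockout tubule could give a larger distance without either protein having moved.

A taller epithelium or a shrunken tubule would distort raw distances, but height and diameter are similar, so I see no need to normalize. The junctions remodel as spermatocytes cross the barrier, and ZO1 can also appear near spermatids, so a different mixture of stages could imitate a shift. Stage matching deals with that, while choosing round profiles limits the stretching caused by oblique cuts.

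Cre itself could affect Sertoli cells, but the littermate controls carry it too. Shared processing and blind scoring make batch effects and expectation unlikely explanations. Comparing per-mouse means correctly treats the sample as six against six, which should reveal a substantial, consistent displacement.

Could altered germ cell packing carry the junctions inward? It might, although similar dimensions and recognizable stages argue against gross disruption. That would also be an explanation for a real change in position, which is all this figure is meant to test. For the same reason, I don't need a barrier tracer or endosomal markers here.

Brightness gives me a little more pause. Losing a trafficking protein could reduce the amount of occludin at the junction. If the basal band fades, diffuse background across the epithelium contributes more to the average position and pulls it toward the lumen. The secondary-only controls and fixed settings already provide what is needed to handle this, so it comes down to how the scorer defines a signal's distance. Taking only the nearest edge would be a poor definition, since a basal remnant could hide a real redistribution.

I would go ahead with the design as it stands. Before scoring, I would just write down one measurement rule, using the background-subtracted, intensity-weighted distance from laminin across the full epithelial height for each protein. I am quite confident that this will test the predicted shift fairly, though I cannot tell from the design whether the shift will be there.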